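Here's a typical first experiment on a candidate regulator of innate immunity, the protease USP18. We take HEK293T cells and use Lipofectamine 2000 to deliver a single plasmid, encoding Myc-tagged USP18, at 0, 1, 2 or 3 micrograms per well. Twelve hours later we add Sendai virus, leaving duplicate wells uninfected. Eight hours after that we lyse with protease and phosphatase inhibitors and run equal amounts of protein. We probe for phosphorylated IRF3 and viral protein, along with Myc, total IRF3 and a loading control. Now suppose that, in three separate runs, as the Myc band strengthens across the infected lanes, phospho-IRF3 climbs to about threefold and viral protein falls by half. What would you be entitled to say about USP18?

Let's draw what rises across the lanes. We have more USP18, but with no empty vector making up the total, we also have more DNA. Could the DNA itself be raising phospho-IRF3 and holding back the virus?

In a macrophage that would be a serious worry, because cytosolic DNA activates IRF3 through cGAS and STING. HEK293T cells, though, have essentially no functional cGAS-STING pathway, and they lack useful TLR9 signalling. RNA polymerase III can transcribe AT-rich DNA into RIG-I ligands, but ordinary expression plasmids do this poorly. We would need that weak route to triple the response to Sendai, already a powerful RIG-I stimulus, which is unlikely. Our uninfected wells also give us a check, since substantial activation by DNA should show there as phospho-IRF3.

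Next, could the transfection simply make the cells sick and poorer hosts? That might halve viral protein. But less replication generally means less viral RNA to sense, and unhealthy cells tend to signal less well, so we would expect phospho-IRF3 to stay level or fall. We see it triple, with total IRF3 and the loading control there to check the amounts. Toxicity fits that pattern poorly, whereas stronger antiviral signalling explains both changes.

So we are entitled to say that overexpressed USP18 enhances Sendai-induced IRF3 phosphorylation in HEK293T cells in a dose-dependent way, with an accompanying fall in viral protein. That makes it a candidate positive regulator of this pathway, which can coexist with its known inhibition of signalling further downstream at the interferon receptor. We would balance the DNA with empty vector in follow-up work, expecting the result to hold. We haven't yet shown that endogenous USP18 does this, that its protease activity is needed, or that infectious yield falls. Those claims need a knockdown, a catalytic mutant and a titration, respectively.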